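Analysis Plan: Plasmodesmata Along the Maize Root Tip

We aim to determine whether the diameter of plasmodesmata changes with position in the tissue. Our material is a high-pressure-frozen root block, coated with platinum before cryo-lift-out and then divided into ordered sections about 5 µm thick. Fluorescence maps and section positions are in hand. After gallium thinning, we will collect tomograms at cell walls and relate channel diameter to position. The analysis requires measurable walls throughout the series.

Curtaining, the thickness streaks that follow the milling direction, could obscure channels and leave positions unmeasured. Our main safeguard will be to cap each section's top before polishing its leading face.

The block's original coating does not cover newly cut tops. Coating a rough face leaves gaps that seed curtains, and polishing it first is inadequate while the top is bare, even at low current. The beam probably transfers irregularities from the top into the face, and the coating inherits them.

We will start from these settings:

1. We will make sure every section is firmly attached.
2. With the grid perpendicular to the gas injector, we will deposit organometallic platinum on the tops for about 20 seconds.
3. With the grid perpendicular to the ion beam, we will polish each face through its cap, using a cleaning cross-section at 30 kV, 1 nA and a depth setting of about 4 µm.
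4. We will inspect the faces. Grooves will prompt a check of the cap before any reduction in current.
5. At the milling angle of about 10°, we will coat the faces for about 60 seconds.
6. We will thin to 2 µm at 1 nA, 1.4 µm at 0.5 nA, 800 nm at 0.3 nA and 500 nm at 0.1 nA.
7. We will finish to 150–200 nm at 50 pA, overtilting by 0.4–0.8° to even out the rear.

Support for this preparation is qualitative, and other groups have had mixed success. We will therefore begin with a spare section, adjusting deposition times until the cap outlasts polishing and a thin front layer outlasts thinning. Cryo-TEM should show a continuous platinum band. Streaks beginning at gaps will send us back to face preparation and coating.

Vitrification will be assessed separately, since capping cannot repair it. We will then measure diameters in vitreous, evenly thinned regions and plot them against position.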